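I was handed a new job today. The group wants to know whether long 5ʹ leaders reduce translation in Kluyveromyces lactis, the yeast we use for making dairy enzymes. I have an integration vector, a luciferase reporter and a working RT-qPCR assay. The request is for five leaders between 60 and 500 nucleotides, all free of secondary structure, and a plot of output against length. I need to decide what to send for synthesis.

My first thought is to minimize folding in a 500-mer and chop it down. But what would the optimizer do to get there? It would skew the bases, possibly toward the little cytosine-rich motifs that inhibit initiation in Saccharomyces. Each added stretch would bring more, and I could overstate the price of length severalfold. Chopping at the cap could change recruitment too.

So two rules come before any optimization. I will freeze about 45 nucleotides at the cap, roughly the initiation complex's footprint, and the start context, growing only the interior. I will also bar repressive motifs and upstream start codons, even in the frozen parts and seams. I have no motif catalog for this species, so I will allow no two cytosines side by side. That is unproven, but covers the known suspects.

Next I will cycle the longest design through mutation and selection, penalizing pairing and favoring variety in short subsequences, until almost nothing in it pairs. The probabilities must come from a partition function that includes the coding region and 3ʹ UTR. Each shorter version gets checked afresh.

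Then I need a table of composition and motif counts versus length. Even composition is no protection, since expected count is about length times the multiplied base frequencies. Adenine-rich runs get a column because they could offset a real loss.

I will order two extras. One is an independent 500-mer, about as similar to the first as shuffled copies are, which may exceed 50% identity. It can reveal quirks, though not flaws in my own rules. The other carries a 20-base-pair stem far from the cap, which should slash output if ribosomes must scan.

Finally, I will map transcript starts and divide luciferase by mRNA. Losing about half is my tentative expectation, borrowed from thin evidence in another yeast. If I see a far bigger drop, a plateau or a recovery, I will search the added stretches for motifs and rewrite them at the same length before saying anything about scanning.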